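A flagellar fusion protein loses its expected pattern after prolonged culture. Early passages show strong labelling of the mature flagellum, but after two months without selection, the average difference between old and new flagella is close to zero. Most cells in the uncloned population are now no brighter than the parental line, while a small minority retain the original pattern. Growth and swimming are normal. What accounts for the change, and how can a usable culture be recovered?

The culture has most likely been overtaken by cells that don't express the fusion. These were either present in the original uncloned population or arose by losing or silencing the tag, and even a small growth advantage is enough over two months. Dark cells show no difference between flagella, so they pull the average towards zero, while the bright minority shows that the localisation itself is unchanged.

The quickest remedy is to thaw an early passage, restore selection once it is growing, and clone it. Without an early stock, freeze some of the present culture and put the rest back under the original drug concentration. Extensive death followed by bright outgrowth indicates that the dark cells lacked an active cassette. If dark cells survive, resistance has become uncoupled from expression, so sort the fluorescent cells or clone at about 0.3 cells per well and screen by microscopy. Retransfect if positives are too rare to recover.

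Keep two or three uniformly labelled clones, confirming integration by PCR and fusion size by western blot. Freeze several vials immediately, maintain selection, and return to a fresh vial every four to six weeks.

In future experiments, record the fraction of positive cells separately from the comparison of old and new flagella. The existing images may still be usable if you analyse only cells above parental background.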